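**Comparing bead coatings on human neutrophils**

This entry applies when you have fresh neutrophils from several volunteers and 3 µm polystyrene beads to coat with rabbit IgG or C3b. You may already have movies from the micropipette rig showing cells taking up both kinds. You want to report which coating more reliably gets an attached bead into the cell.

1. Use the movies for mechanics only. Pipette delivery can make the coatings look equal, although bound C3b beads enter less often in suspension.
2. Couple Atto647 oligonucleotide covalently to beads, then opsonize at matched densities below the uptake plateau, because saturation masks differences. Keep uncoated controls.
3. Shake ten beads per cell without serum for 10–25 minutes at 37°C, so that contacts form freely.
4. Ice and split the sample. Add buffer or complementary BlackBerry Quencher oligonucleotide (1 µM final), which darkens only exposed beads. Fix after ten minutes on ice.
5. Gate free beads separately on the cytometer. Their quenched/unquenched ratio, r, measures incomplete quenching and should be near zero.
6. Record background-subtracted means for all neutrophils, quenched (Q) and unquenched (U). Avoid percent positive, since one internal bead keeps a cell bright.
7. Compare the internalized fraction, (Q/U − r)/(1 − r), within volunteers, because donors vary. Check by confocal microscopy, as the formula assumes unchanged brightness inside cells.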